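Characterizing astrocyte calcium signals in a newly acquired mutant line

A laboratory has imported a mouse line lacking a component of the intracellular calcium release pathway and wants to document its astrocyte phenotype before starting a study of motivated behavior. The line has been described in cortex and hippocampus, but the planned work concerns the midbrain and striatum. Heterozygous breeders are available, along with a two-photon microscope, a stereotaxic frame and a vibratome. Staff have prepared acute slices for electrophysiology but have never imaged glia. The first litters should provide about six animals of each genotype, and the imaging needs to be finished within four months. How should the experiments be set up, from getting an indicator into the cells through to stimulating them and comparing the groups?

I would express GCaMP6f virally and compare homozygous mutants with wild-type littermates in acute slices, which builds on the staff's existing skills. Spend the first month practicing on three or four spare wild types, leaving two months for staggered injections and imaging and one for overruns.

At about eight weeks of age, inject AAV5-GfaABC1D-cyto-GCaMP6f into both regions, using 300 to 500 nl per site at roughly 5 × 10¹² genome copies/ml and 100 nl/min. Wait three weeks, and confirm specificity in the practice animals with S100β and NeuN staining. Membrane-targeted Lck-GCaMP6f is better if fine processes are the main interest, although it is harder for beginners to find cells with it.

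Cut 250 to 300 µm slices and image at 32 to 34 °C, perfusing at 2 to 3 ml/min with 0.5 to 1 µM TTX to block neuronal firing. Use 920 nm excitation at 1 to 2 frames per second, at least 40 µm deep. Keep the power low and consistent, because illumination itself can provoke calcium events.

Record five to ten minutes of spontaneous activity, then apply fresh 10 to 20 µM noradrenaline for two minutes. Wash for fifteen minutes and apply 100 µM ATP. Confirm wild-type responses in each region first. In the ventral tegmental area (VTA), noradrenaline responses range from strong to absent between laboratories, and ATP can be weak. Finish silent slices with 5 to 10 µM ionomycin to prove the indicator works, as both agonists depend largely on the disrupted pathway.

Aim for two or three slices per region per mouse, working blind and interleaving genotypes. Measure event frequency, ΔF/F, response area and the fraction of cells responding. Analyze somata and processes separately, because mutants such as the IP3R2 knockout lose most somatic signals in cortex and hippocampus but retain local ones. In the VTA, most somata lacking IP3R2 may still give a low, sustained rise to noradrenaline, so counting responders can hide the deficit. Check trace shape, amplitude and area under the curve against a fixed pre-drug baseline. Choose fields by expression, since choosing by activity hides the phenotype.

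Treat the mouse as the experimental unit, using animal means or a mixed model. Six per genotype should reveal a large deficit, but subtle differences will need further litters.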